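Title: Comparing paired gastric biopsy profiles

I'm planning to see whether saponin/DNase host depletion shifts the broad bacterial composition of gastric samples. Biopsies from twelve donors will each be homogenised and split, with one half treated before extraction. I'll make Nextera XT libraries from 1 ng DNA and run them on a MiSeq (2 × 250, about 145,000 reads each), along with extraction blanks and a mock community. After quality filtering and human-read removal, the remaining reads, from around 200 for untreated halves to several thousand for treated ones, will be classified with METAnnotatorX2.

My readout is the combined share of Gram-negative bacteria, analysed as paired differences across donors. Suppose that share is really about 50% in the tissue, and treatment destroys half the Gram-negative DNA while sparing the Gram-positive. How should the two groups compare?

Start with 50 parts Gram-negative and 50 parts Gram-positive DNA. Treatment leaves 25 and 50, so the Gram-negative share becomes 25/75, or about 33%. Removing human DNA increases the number of bacterial reads but does not itself alter that ratio.

The 200 or so reads from each untreated half look thin, so it is worth checking whether sampling noise could hide the shift. For a proportion near 50%, 200 reads give a standard error of roughly 3.5 percentage points, while several thousand treated reads give roughly 1 point. Averaged over twelve pairs, counting error in the difference is only about 1 point, against an expected change of 17. Low depth would make rare taxa unreliable, but it adds little uncertainty to such a broad category, and pairing removes much of the variation between donors.

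The untreated halves should therefore average about 50% Gram-negative and the treated halves about 33%, a clearly detectable paired drop of roughly 17 percentage points, with nearly all donors moving in the same direction.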